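Mutating a protein's cut site is meant to give a mouse in which the protein resists cleavage but otherwise works. I note that replacing both basic residues can leave its abundance, location and pairing normal while the animal resembles a knockout, possibly through structural damage or because some cleavage is necessary.

Mouse prostate pathology has a related trap. In tumours driven by MYC, glands shed their muscle sheath before they invade, so counting bare glands inflates the cancer tally. One must see infiltration and complete loss of the basal lining. In each case, passing an earlier test gets mistaken for passing the last.

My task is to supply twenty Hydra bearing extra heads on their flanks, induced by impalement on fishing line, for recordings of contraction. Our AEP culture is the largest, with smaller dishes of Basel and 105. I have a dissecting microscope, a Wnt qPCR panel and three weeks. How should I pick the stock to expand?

Picking by qPCR would mean certifying a structure from a signal that precedes it, and such signals also count the cases that stall. Wnt induction corresponds to the well-placed protein or the missing sheath, and a head to the healthy mouse or true invasion. All three stocks would pass, and I'd choose AEP for convenience.

That would waste my three weeks. Basel and 105 form ectopic heads after this injury, whereas AEP, despite raising Wnt genes, does not. I'll expand Basel and pilot it by removing head and foot, immediately piercing the mid-column crosswise, and leaving the line for twelve hours. Day-four counts will set my numbers, since some animals make only a tentacle. Should we want aboral heads, the regenerating oral end will probably suppress them, so I'll thread lengthwise for twelve hours and then remove the oral half.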